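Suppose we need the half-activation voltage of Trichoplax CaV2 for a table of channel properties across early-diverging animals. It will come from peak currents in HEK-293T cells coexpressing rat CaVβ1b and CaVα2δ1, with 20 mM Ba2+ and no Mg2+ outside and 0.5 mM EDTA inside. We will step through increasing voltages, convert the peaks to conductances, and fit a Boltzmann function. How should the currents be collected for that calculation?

Deliver a 50 ms prepulse to -200 mV just before each test step, with 30 s at -100 mV between sweeps. The need follows from what enters the fit.

Write the peak on sweep n as I(V, n) = A(n) × G(V) × (V − Vrev), where G is conductance, Vrev is the apparent reversal potential, and A describes any change between sweeps without assuming a cause. Dividing by the driving force yields A(n) × G(V). Normalizing then recovers the shape of G only if A is constant.

For this channel in Ca2+, it is. With plain steps in Ba2+, A falls as pulses accumulate, even when they are 60 s apart. Because voltage rises with n, the upper part of the curve is depressed relative to its foot, and the fitted midpoint inherits the error.

The prepulse makes A constant. The current is then smaller than the first Ba2+ current without a prepulse, but a constant factor cancels on normalization. Fit the Boltzmann function to the prepulsed series, and enter the protocol beside the midpoint in the table.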